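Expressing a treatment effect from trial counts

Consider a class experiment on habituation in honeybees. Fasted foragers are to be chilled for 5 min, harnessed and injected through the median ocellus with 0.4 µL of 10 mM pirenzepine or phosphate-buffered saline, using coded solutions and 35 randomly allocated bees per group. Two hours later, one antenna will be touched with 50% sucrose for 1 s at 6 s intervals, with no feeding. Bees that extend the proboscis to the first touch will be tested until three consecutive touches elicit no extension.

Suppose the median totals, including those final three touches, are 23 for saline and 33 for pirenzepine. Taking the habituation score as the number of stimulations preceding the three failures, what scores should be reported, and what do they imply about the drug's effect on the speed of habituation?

Touching a hungry bee's antenna with sucrose triggers proboscis extension. When the touch is repeated without feeding, the response wanes, and three consecutive failures mark the point at which the bee counts as habituated. Those last three touches only confirm that responding has stopped, so they are subtracted from the total. A higher score means slower habituation. Subtracting three from every bee's total also lowers the median by exactly three, so we can work directly from the medians.

Could the bees simply have tired their proboscis muscles? That would require exhaustion after about 20 to 30 brief extensions, spaced 6 s apart over two to three minutes. This is light work for a forager, which may probe hundreds of flowers in one trip, so muscle fatigue is not a credible explanation for stopping here.

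The median scores are therefore as follows.

For saline, the score is 23 − 3 = **20 stimulations**.

For pirenzepine, the score is 33 − 3 = **30 stimulations**.

Both groups were chilled, harnessed and injected alike, with random allocation and coded solutions, so the comparison isolates the drug's effect. Pirenzepine-treated bees needed 10 more stimulations, which is 1.5 times the control score, or a 50% increase. At 6 s per touch, that amounts to about one extra minute of responding. A significance test would use the individual bees' scores, but the medians indicate that **pirenzepine slows habituation**.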